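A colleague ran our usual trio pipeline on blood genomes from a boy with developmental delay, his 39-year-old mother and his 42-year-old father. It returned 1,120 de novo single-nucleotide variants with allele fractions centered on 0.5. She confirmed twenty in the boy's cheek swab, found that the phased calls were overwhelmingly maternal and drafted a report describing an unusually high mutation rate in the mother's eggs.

The report is premature. Inherited variants would pass every one of those checks if most of the mother's blood cells had deleted the stretch carrying them. A count near a thousand makes that the first suspect, though no established cutoff separates the explanations.

Display the calls chromosome by chromosome. If they pile up in one interval, look there for missing maternal heterozygosity and a few maternal reads with the boy's alleles. Finding both, recount outside the interval. An age-appropriate total would leave no support for the conclusion about her eggs.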